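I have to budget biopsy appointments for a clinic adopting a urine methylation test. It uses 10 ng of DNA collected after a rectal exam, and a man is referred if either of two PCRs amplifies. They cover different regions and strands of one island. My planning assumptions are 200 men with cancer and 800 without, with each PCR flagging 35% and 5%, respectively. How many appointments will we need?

Treating the PCRs as duplicates would give 110 appointments and probably leave us well short. Tumor templates remain scarce after the exam, and each assay samples different molecules, so they often flag different men.

For each group, I take the independent total U = a + b − ab/N, where a and b are positive counts among N men. With M the larger count, I forecast M + 0.7(U − M). That gives about 102 men with cancer and 67 without, so I will budget roughly 170 appointments. The 0.7 is weakly established, so I will check it against our first paired results.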